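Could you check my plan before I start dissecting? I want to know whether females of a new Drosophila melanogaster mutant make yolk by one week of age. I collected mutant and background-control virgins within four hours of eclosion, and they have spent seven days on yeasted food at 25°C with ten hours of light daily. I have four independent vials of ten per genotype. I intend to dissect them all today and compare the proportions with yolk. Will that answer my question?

Yes, a single dissection day will do. One endpoint becomes misleading when newly eclosed females are held near 11°C under short days, where yolk appears early, becomes scarce around three weeks and returns without rewarming. Your flies have been at 25°C. Short days do not induce that dormancy at this temperature, so you have no window of arrest to locate.

Code the vials so that you score blind, and examine both ovaries of each female. Call her positive if any egg chamber has reached stage 8 or beyond. Note the most advanced stage and any degeneration too, because a mutant might begin making yolk yet fail to finish an egg.

Essentially all your controls should be positive. If they are not, check the food and your staging before interpreting the mutant. Calculate the positive fraction in each vial, then report the difference between genotypes with a confidence interval, treating vials as the replicates. A clear shortfall in the mutant can be read in the ordinary way, as impaired or delayed production of yolky chambers.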